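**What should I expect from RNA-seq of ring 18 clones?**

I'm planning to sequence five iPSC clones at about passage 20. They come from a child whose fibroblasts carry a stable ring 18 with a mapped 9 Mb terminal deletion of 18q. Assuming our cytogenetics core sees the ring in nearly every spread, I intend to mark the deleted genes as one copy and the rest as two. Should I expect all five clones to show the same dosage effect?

Don't count on it. Ring 18 iPSCs can pick up new losses and gains along that chromosome while the fibroblasts stay stable and nearly every metaphase retains a ring. Your clones may all match the child, or they may differ from the child and from each other. Banding can greatly understate such changes, although the evidence that it can miss a large one entirely is thin. Comparing the two kinds of result below will show how well it does in your lines.

1. **Save DNA from the very harvest that supplies each RNA sample.** This matters most, because an older sample cannot report later changes.

2. **Run a copy-number array on all five clones.** An 8 × 60K CGH array will serve for dosage. A 4 × 180K CGH + SNP array also lets you detect isodisomy, where a second copy of the normal 18 replaces the ring and the culture looks normal.

3. **Read each array against the child's profile and at least 25–50 banded metaphases.** Examine the whole of chromosome 18, including regions far from the known breakpoint.

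4. **Check the remaining chromosomes.** Trisomy 12 or 17 can arise and would also affect your comparison.

5. **Convert each segment to dosage.** With a calibrated signal and a two-copy reference, mean copy number is C = 2 × 2^L, where L is the log2 ratio. Thus −1 means one copy, and +0.58 means about three. A fractional value is a culture average and doesn't identify which cells carry the change.

6. **Label the clones before analysing expression.** Keep the 9 Mb annotation wherever the harvest matches it. If a clone has changed, first try relabelling it from its own array.

If your question requires the child's exact genotype, switch to a clone that matches, or thaw an earlier vial and verify it before use, since early passages can already be altered.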